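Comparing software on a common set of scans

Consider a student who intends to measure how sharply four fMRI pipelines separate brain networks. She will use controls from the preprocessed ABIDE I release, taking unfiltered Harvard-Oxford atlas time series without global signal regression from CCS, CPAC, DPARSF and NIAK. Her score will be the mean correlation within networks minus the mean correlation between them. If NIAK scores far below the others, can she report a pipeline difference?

A pipeline comparison is confounded when some inputs have been band-passed and others have not. In ABIDE I, this occurs when all four pipelines' "filtered" regional series without global signal regression are compared. NIAK's are identical to its unfiltered series, whereas those from CCS, CPAC and DPARSF have really been filtered.

The student, however, is taking unfiltered series from every pipeline. None of her inputs is band-passed, so a filtering mismatch cannot produce her result, and she has no need to audit the filtered files.

She can proceed in the ordinary way. For each participant and pipeline, she correlates every pair of regions, calculates her score with the same network assignments, and takes paired differences between pipelines. In this release's unfiltered series, NIAK's score is near zero, while the others reach roughly 0.05–0.25, depending on the atlas. The comparison does not reveal which part of the processing is responsible. She should report the gap as a difference between the pipelines' released outputs and move on to their other processing differences.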